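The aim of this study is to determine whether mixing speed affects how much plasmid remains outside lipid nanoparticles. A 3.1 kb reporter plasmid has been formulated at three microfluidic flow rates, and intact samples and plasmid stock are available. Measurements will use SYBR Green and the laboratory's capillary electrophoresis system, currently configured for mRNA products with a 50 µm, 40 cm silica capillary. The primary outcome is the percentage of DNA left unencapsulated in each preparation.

All primary measurements will be acquired at reversed polarity, initially −10 kV with 0.6 psi forward pressure, after a one-minute dynamic neutral coating rinse to suppress electroosmotic flow. The electrolyte will be 25 mM Tris, pH 8.0, with 1:10,000 dye. These conditions place free DNA well ahead of the particles. The normal-polarity mRNA configuration is excluded because plasmid and stained particles migrate together in it, and integration cannot apportion their shared signal.

The early peak will be accepted as free DNA only if it increases proportionally on spiking and gains signal on disruption. Total DNA will be measured after ten minutes at room temperature in propanol, at a level within 10–50% where release plateaus.

The outcome compared across flow rates will be 100 × free concentration / total concentration, using matrix-matched calibration and dilution correction. Relative peak areas will not be used, because enclosed DNA fluoresces less.

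As the assay is not fully validated, recovery, linearity and detection limits will be determined first. Reported free DNA may include external DNA–lipid complexes.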